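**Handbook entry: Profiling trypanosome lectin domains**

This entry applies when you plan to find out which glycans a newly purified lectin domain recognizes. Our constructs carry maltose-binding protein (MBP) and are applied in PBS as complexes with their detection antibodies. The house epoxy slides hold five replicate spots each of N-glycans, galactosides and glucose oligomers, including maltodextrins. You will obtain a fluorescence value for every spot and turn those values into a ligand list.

1. **Add 10 mM maltotriose to PBS, pH 7.4, containing 0.1% BSA.** Do not substitute maltose. At 10 mM it leaves MBP signals on maltotriose and longer maltodextrins, and these look like lectin hits. Maltotriose eliminates the visible tag signals.
2. **Mix the fusion and antibodies in this buffer, chill on ice for 15 minutes, and load the slide.** The tag then meets the competitor before it meets the printed sugars.
3. **Wash with competitor present.** This keeps the tag under competition while unbound protein is removed. The ideal recipe is unknown, but 1 mM maltotriose is an option.
4. **Run free MBP with and without maltotriose, using the same molarity and detection.** Maltodextrin spots in the unblocked sample show that the tag is active, and their disappearance shows that the block works. Exclude any that remain, or change tags.
5. **Test suspected glucose or α-glucan binding with MBP-free protein and no competitor.** Maltotriose might inhibit such a lectin.
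6. **Compare the scans to rule out stray spots and tag binding.** Record a ligand only when all five replicates are positive and the blocked MBP control is negative.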